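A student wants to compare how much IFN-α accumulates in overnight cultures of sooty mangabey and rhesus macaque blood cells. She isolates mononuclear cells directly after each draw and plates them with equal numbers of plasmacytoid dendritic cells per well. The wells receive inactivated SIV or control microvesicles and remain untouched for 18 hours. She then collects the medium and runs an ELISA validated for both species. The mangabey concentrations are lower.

**When can an overnight assay miss a brief IFN-α response?**

This happens in intracellular staining when secretion is blocked late. Mangabey production starts early and fades quickly, so staining calls for brefeldin A at about 2 hours.

**Could her assay miss the burst in that way?**

No. She sampled medium that was never changed, so interferon secreted early contributes to her measurement.

**How should she proceed?**

She should subtract control values and compare concentrations as usual, reporting less accumulated IFN-α in mangabey cultures. Adding brefeldin A would suppress the secretion she wants to measure.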